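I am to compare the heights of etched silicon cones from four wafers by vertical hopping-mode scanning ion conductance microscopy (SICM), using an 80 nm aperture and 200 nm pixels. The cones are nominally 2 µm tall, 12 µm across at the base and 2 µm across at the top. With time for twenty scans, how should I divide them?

Any allocation assumes that a probe coming straight down will register an upright object. A sensor that stops when its current is obstructed can slip past a surface lying almost along its path, probably because that surface obstructs so little. Slender silicon needles can drop out of vertical scans entirely, and no replication would recover their heights.

That takes a very narrow apex and walls within a few degrees of vertical. My walls lie at arctan[(12 − 2)/(2 × 2)], or about 68° from vertical, and each top spans ten pixels. These are low mounds, facing the pipette almost everywhere.

Broad tops and gentle slopes are measurable from above, so I'll keep the vertical approach. I'll scan five scattered fields per wafer, alternate between wafers, measure each top against the surrounding floor, and report each wafer's mean and spread.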